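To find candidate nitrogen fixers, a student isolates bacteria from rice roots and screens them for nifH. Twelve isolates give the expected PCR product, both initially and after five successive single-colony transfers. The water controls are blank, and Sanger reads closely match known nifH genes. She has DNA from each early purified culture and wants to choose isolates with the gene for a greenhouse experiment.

**Question 1. Has she shown that all twelve carry nifH?**

She has not. PCR can detect template a thousand to millions of times scarcer than a carrier would supply, and such traces can persist through five transfers. The reads identify the amplified molecule without assigning it to the isolate. Water controls say nothing about DNA arriving with the sample.

**Question 2. What measurement would separate carriers from the rest?**

She should quantify nifH and a single-copy chromosomal gene by replicate qPCR against standards, then divide the first copy number by the second. A ratio of about one or higher supports carriage. A ratio near 0.001 means only one copy per thousand genomes and should be reported as trace. Intermediate ratios call for testing several separate colonies.

**Question 3. How can she check those calls?**

The thresholds are lightly tested guides, so she should sequence representative genomes and seek nifH within recognizable flanking DNA, at least at roughly chromosomal depth. She should also search unassembled reads. With so few candidates, sequencing all twelve could replace qPCR.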